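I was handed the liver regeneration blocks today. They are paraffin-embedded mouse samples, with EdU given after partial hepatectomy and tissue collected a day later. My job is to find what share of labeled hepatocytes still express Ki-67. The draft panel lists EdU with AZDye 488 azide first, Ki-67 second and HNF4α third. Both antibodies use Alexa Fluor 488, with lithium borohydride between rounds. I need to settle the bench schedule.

I should put the click last. The draft assumes that all three green signals can be erased, but only the antibody dyes bleach well. Clicked AZDye 488 keeps shining after repeated borohydride, so it would enter both later images. Every labeled nucleus could then pass as a cycling hepatocyte, corrupting my numerator and denominator together.

So I will image Ki-67, treat with 1 mg/mL lithium borohydride for 15 minutes, and check that the field is dark at the next round's settings. I will do the same for HNF4α. Only then will I detect EdU, using 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid in PBS for 30 minutes. Does bleaching beforehand cost me EdU signal? It should not, because the click tolerates prior borohydride.

DyeCycle Violet will last throughout and serve for registration. If anyone requests another marker afterward, it must go in a different color. I will write on the slide box that green is permanently taken.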